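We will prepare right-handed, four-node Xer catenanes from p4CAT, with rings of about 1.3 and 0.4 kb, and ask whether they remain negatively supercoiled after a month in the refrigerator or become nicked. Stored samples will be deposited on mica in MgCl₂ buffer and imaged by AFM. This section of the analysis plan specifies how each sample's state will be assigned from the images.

These rings are linked and will be deposited with Mg²⁺. Under those conditions, they can look more open when supercoiled and more clustered when nicked, so counting open molecules as relaxed could reverse our conclusion.

We will therefore make references first. One fresh supercoiled preparation will be split, with half nicked and half mock-treated. Both halves will be cleaned identically and verified on a gel.

For references and stored samples alike, we will deposit about 5 ng DNA in about 20 µl of 10 mM Tris, 25 mM MgCl₂ for 5 minutes. We will wash and image in 20 mM HEPES pH 7.4, 3 mM NiCl₂, at 0.5–1 nm per pixel.

A blinded scorer will classify about 100 molecules per reference, over three depositions, as open, taut, clustered, bow-tie or unclassified. Untraceable molecules will be included, since dropping them would undercount clusters.

We will read compactness as supercoiling only if the supercoiled reference is clearly more compact. Otherwise, we will assign the stored samples by gel.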